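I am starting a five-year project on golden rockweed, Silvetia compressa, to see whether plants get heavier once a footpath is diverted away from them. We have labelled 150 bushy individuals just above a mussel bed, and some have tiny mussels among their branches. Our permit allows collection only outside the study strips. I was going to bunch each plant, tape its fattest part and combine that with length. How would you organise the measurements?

I would test a lower tape position before committing. Those mussels may be far more numerous in some years, and their bulk would enter your records as rockweed growth. They also stitch branches together with byssus threads, so clearing them risks tearing away the tissue you hope to follow.

For knotted wrack, the alternative is circumference 2–3 cm above the holdfast. Support comes from limited field experience, and Silvetia branches differently, so you need your own calibration.

1. Outside the strips, select about 200 plants of varied size. Record length (L) and girth around everything arising from the holdfast at that height (c).
2. Have a second person repeat some readings at the same tape tension.
3. Collect, clean and weigh the plants. Fit ln(mass) = a + b ln(L × c), and compare it with L × c² and length alone.
4. If basal girth is repeatable and improves on length, use it annually, leaving tangles intact and noting fouling. Correct for bias when back-transforming.

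The fattest part will probably calibrate better. Accept the looser fit for the sake of comparable years, and draw conclusions from strip totals.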